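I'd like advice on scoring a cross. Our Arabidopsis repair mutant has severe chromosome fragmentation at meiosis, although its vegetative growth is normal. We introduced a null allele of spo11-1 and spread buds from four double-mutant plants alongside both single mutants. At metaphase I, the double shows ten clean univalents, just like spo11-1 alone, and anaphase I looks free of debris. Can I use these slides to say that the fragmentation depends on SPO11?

Yes, score the first-division slides you have. Clean univalents can mislead when programmed breaks still form, as in a dmc1 background, because sister cohesion may hold broken pieces in place until anaphase II. Your plants carry a spo11-1 null, so those breaks are never made and there are none to conceal. Calculate the fraction of fragmented cells per plant and compare the double with both singles. If it matches spo11-1, report that the fragmentation requires SPO11. Describe this as preventing the breaks, since it says nothing about restoring their repair.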